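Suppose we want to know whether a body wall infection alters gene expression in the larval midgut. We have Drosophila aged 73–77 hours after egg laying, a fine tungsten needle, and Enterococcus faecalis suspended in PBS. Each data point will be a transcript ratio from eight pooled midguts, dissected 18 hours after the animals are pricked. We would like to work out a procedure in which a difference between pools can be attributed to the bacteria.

Make the puncture under mineral oil. The need for this follows from what has to happen before a midgut becomes a data point.

First, the larva must survive with its gut in place. Its body is pressurized, and a needle creates an outlet. In PBS, gut and fat body regularly escape by that outlet, even when the tip is fine. The resulting ratio would combine infection, wounding and gut trauma, among whichever animals happened to live. Oil keeps the organs internal, so we work in a 50 µL pool on some eight sheets of parafilm and enter abdominal segment 7 or 8 laterally with a tip near 1 µm.

Second, bacteria must reach the wound. Their suspension is aqueous and carries the same risk as PBS, but a surface coating remains infectious under oil. It follows that we rinse the larvae, dip them briefly at an OD600 of 10, and only then immerse and prick them.

Third, the opening must begin to seal. We therefore leave the larvae in oil on ice for ten minutes, which probably restrains contraction, before supplying fresh food. Visible extrusion disqualifies an animal, as does a puncture site without a melanized clot at dissection.

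Fourth, the remaining influences must be separated. Unwounded and sterile-wounded larvae go directly into clean oil and receive identical chilling. The difference between those two estimates the effect of injury, and the difference between septic and sterile wounds estimates the effect of bacteria. Because injury also induces host genes, evidence of infection must come from bacterial 16S rRNA per host reference transcript, above the gut flora background of uninfected animals.

The effect of oil is the one premise we cannot derive. It is a qualitative observation whose cause is untested, and the amounts are simply working values. We check it beforehand by tallying extrusions after the hold and live larvae the next day, examining oil cover and then puncture depth if extrusions are common.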